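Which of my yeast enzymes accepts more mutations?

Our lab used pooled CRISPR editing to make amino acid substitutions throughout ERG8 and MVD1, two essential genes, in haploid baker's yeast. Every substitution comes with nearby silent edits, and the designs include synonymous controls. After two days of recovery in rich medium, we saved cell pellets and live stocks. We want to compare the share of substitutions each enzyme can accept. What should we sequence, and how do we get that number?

Best answer: Sequence the pellets as a baseline, but take your tolerance figures from cultures that have grown until variant loss levels off in both libraries.

Editing a gene does not remove the enzyme a cell has already made, so a lethal variant can still appear in your reads after recovery. If one gene's defective variants fade more slowly, that enzyme will look more tolerant than it deserves relative to the other.

1. Estimate editing coverage from the fraction of designed synonymous controls found in the pellets.
2. Expand the live stocks overnight and collect generation zero.
3. Split each library into three cultures and keep OD600 at or below 0.5. Carry roughly 1,000 edited cells per variant through each transfer, allowing for the many unedited cells.
4. Add up log2(final OD/starting OD) across passages, and sample at 5, 10 and 15 generations.
5. Sequence at similar depth per variant. Count only reads containing both the substitution and its silent edits, which suppresses sequencing errors.
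6. For each gene, plot the fraction of edits below about ten reads against generations. This is the deciding step. Choose one endpoint where both curves have largely flattened, going beyond 15 if either still climbs.
7. Divide the substitutions present there by the number designed, and report how far this falls below the pellet estimate.

Prolonged growth can remove slow, viable variants too. For those with at least five starting reads, regress log frequency on generations with inverse Poisson variance weights, then subtract the modal slope. Label strongly negative survivors as impaired or still disappearing.

Confirm that catalytic substitutions are depleted and that independently built libraries agree, and rebuild surprising survivors individually. The suggested timing comes from a few E. coli genes in rich medium and may not transfer to yeast, so trust your own plateau.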